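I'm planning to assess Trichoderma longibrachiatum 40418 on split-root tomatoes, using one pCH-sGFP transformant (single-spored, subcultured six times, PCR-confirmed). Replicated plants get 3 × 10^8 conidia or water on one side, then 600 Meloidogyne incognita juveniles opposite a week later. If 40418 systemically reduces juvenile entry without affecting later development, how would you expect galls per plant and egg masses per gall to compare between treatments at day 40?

A gall records a feeding site established by a juvenile, while an egg mass records a female that has matured and reproduced. So I read galls per plant mainly as successful entry, and egg masses per gall as later development. With no protection, both should match the water controls. Provided the compartments stay separate, direct fungal attack cannot mimic a systemic effect.

Could tagging have hidden the protection? An insertion can impair a fungus, and PCR would not reveal that. However, it would have to substantially damage colonisation or defence induction despite a very large inoculum. GFP is usually well tolerated, and nothing here suggests such a defect.

I also wonder whether the ratio could shift without any change in development. Several females can share a gall, and second-generation juveniles can add young galls without egg masses. But 600 juveniles is a moderate load, and at ordinary growing temperatures a second generation should only be starting by day 40, so both effects should be small.

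I would expect fewer galls per plant with 40418 and about the same number of egg masses per gall. Total egg masses per plant should fall roughly in proportion to the galls.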